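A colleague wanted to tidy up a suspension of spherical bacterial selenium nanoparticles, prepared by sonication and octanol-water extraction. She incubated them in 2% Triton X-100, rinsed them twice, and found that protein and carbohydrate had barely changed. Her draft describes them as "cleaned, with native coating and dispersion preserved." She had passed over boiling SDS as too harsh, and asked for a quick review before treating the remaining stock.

Size the washed particles against an untreated portion before committing the stock. Retained protein and sugar cannot establish dispersion. Triton takes off less of the lipid-rich cap than boiling SDS but can clump the particles more, possibly by disturbing a stabilizing inner layer. Simply switching detergents would not settle matters. After SDS, the same strain can give unchanged diameters or progressive growth with cap loss, and nobody knows why.

The repeat should run as follows.

1. Split each of three independent batches into an untreated control, 2% Triton at 27°C for 20 minutes, and 10% SDS at 100°C for 0, 10 and 30 minutes. Give all portions two water washes and take triplicate readings.
2. Pellet and resuspend, testing the supernatant separately so that shed material is not scored as cap.
3. Record diameter, polydispersity and zeta potential in water. Examine several electron microscopy fields, because clusters can sit among single spheres and high polydispersity makes light-scattering sizes unreliable.
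4. Run phenol-sulfuric acid directly on the particles for carbohydrate at 490 nm. Add chemically made selenium nanoparticles to the standards to match each sample's background.
5. Spot particles on filter paper for protein. Rinse with methanol, stain with Coomassie, destain, and read eluted dye against albumin at 595 nm.
6. Add the missing lipid measurement by extracting with 2:1 chloroform:methanol and running sulfo-phospho-vanillin against oleic acid at 540 nm. Saturated fatty acids will go undetected.
7. Convert each component to an amount per milligram of dry particles and report loss as 1 − treated/untreated.

Her draft should make two separate claims, one about coating and one about dispersion, each with its own evidence. Greater clumping with Triton rests on a single laboratory's work, with mixed results from others, so her controls must establish whether it happens here and how strongly.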